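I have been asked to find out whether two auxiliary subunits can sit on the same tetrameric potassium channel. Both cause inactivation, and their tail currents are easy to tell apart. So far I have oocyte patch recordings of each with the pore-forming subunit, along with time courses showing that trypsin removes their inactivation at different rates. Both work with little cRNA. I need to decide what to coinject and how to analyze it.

Equal doses are tempting, but potency alone does not tell me how subunits compete. In BK channels, equimolar human β2 and mouse β3a look essentially like β2, although β3a expresses well and inactivates faster. That pair needs a 4- to 24-fold β3a excess. The cause is unknown, so my pair needs its own titration.

I will fix the dominant subunit's dose and raise the other through several ratios giving intermediate tails, with the same stocks and oocyte batch. The dominant subunit's effective fraction is p = sQA/(sQA + QB), where the Q values are injected amounts and s is its advantage.

Then I will digest patches completely and normalize steady current to its final value, f. Provided the controls support four inactivation domains per channel, their digestion constants give a = exp(−t/τA) and b = exp(−t/τB). I will compare mixing, f = [1 − pa − (1 − p)b]^4, with segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4, fitting all ratios together with only s free. I should trust neither unless one s works throughout.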